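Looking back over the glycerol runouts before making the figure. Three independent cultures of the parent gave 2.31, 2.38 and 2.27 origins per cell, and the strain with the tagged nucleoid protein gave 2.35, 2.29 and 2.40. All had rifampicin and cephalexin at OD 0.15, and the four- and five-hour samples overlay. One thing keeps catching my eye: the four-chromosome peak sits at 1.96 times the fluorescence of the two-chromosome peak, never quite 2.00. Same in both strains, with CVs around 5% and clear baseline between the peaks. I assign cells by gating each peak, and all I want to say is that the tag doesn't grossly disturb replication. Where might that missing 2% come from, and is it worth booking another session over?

It isn't worth another session. A ratio of 1.96 is entirely normal for a good runout, and because you count cells within well-separated gates, the exact peak positions don't enter your origin numbers.

The likeliest source is a small constant background from autofluorescence, nonspecific staining or the electronic baseline. It adds equally to both peaks and pulls their ratio below two, and a background of only 4% of the two-chromosome signal would give you 1.96. Slight detector nonlinearity or a small difference in dye binding in larger cells could do the same. The overlapping four- and five-hour samples and clean baseline support complete runout, and the identical ratio in the parent gives you no reason to suspect the tag.

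Your means are 2.32 origins per cell for the parent and 2.35 for the tagged strain, each with a standard deviation of about 0.06. The difference is about 1%, with a 95% confidence interval from roughly 4% lower to 7% higher, which comfortably supports your claim. Include the doubling times if you have them, since origin counts also depend on growth rate.

For the figure, show a representative histogram for each strain on the same axes, with the three culture values and their mean plotted alongside. Label the peaks as two and four chromosome equivalents, and say in the methods that origins were calculated from the fraction of cells in each gate. You could write, "The tag did not grossly perturb replication during growth in glycerol, as judged by runout profiles and origins per cell (parent, 2.32 ± 0.06; tagged, 2.35 ± 0.06; mean ± SD, three independent cultures)."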